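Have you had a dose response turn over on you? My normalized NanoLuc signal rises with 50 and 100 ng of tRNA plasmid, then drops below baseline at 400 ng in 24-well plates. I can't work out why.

Turnover is common, and 400 ng is most of the usual 500 ng per well. Compare raw NanoLuc and normalizer values to separate the causes.

1. If both fall and cells are sparse, suspect DNA, lipid or endotoxin toxicity. Hold total DNA and reagent constant using filler, and try an endotoxin-free prep.
2. If signals fall with healthy cells, suspect plasmid competition or stress from excess tRNA. Run 400 ng of empty backbone and of an unrelated tRNA to distinguish them, and lower the dose.
3. If NanoLuc holds while the normalizer rises, the drop is a ratio artifact. Supplying a scarce tRNA can sometimes boost a co-transfected control, even one with almost no matching codons. Normalize to total protein instead.

Next, try 0, 25, 50, 100, 200 and 400 ng with a viability readout, then work at the lowest dose giving the full boost.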